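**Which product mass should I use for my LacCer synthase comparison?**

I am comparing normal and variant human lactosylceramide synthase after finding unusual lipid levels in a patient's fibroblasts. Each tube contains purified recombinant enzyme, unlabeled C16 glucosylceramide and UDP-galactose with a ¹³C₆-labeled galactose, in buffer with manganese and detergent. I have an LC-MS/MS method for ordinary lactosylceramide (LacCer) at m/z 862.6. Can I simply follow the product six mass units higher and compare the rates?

**Best answer**

Set your precursor to M+6, as you propose. For your singly charged ion, that is 862.6 + 6.02, or about 868.6.

The case that needs more care is feeding ¹³C₆-galactose to living fibroblasts. Those cells turn labeled UDP-galactose into UDP-glucose and build it into glucosylceramide, so most of their labeled LacCer appears at M+12. They should also stay in 25 mM glucose, because limited evidence indicates that lowering it weakens labeling, possibly by slowing synthesis.

Your tubes contain purified enzyme and a ready-made, unlabeled acceptor. Nothing there epimerizes the donor, makes new glucosylceramide or needs glucose as fuel. Each product molecule gains exactly one labeled hexose, and an ordinary initial-rate assay will do.

1. Build the transition from 868.6. If you monitor a sphingoid base fragment, leave its mass unchanged, because the label departs with the sugars.
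2. Prepare replicate reactions with matched enzyme amounts and identical donor, acceptor, manganese and detergent concentrations. There is no reason to add glucose.
3. Include a blank without enzyme and another without acceptor to reveal background signal.
4. Start the reactions with donor, incubate at 37 °C, and stop portions at several early times with organic solvent.
5. Add a fixed amount of internal standard whose mass does not overlap your product, then extract all samples in the same way.
6. Convert the ratio of M+6 to internal standard into an amount with a LacCer calibration curve, and subtract the blank.
7. Plot amount against time and divide the slope of the linear portion by the mass of enzyme. Compare that specific activity between the normal and variant proteins.

Check that doubling the enzyme roughly doubles the rate and that less than about a tenth of either substrate is consumed. If the curve flattens early, use less enzyme or shorter incubations. Your result will describe catalytic activity under these assay conditions.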